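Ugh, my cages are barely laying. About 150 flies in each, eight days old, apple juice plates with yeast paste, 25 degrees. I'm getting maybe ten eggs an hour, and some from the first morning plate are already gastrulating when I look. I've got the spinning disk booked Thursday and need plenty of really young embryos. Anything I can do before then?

Yes, this can usually be turned around in two or three days. The gastrulating embryos are normal for a first plate, because females hold fertilized eggs and lay them when fresh food arrives. Ten eggs an hour is low, though, and eight days isn't old, so my first suspicion is that the females are underfed or unsettled.

- Feed them heavily starting today. Give fresh yeast paste, about as thick as peanut butter, on room temperature plates two or three times daily. Egg production takes about two days to catch up.

- Check how many are female. You want at least 100 females with about 50 males per cage. Combine cages if necessary, and avoid CO2 on the day before imaging.

- Check your timing. Laying tends to peak around lights off, so mornings can be slow. Keep a steady 12 hour light cycle and collect late in their day if your booking allows.

- Make the cages comfortable. Aim for about 60% humidity, replace wet or dirty cages, and collect somewhere dark and free of vibration.

For a quick diagnosis, look at the females and an overnight plate. Thin abdomens and few eggs suggest feeding, while hundreds of eggs overnight point to timing or disturbance. I'd also start a backup cage today with flies two to four days old, plus a wild type cage if you can. If only wild type lays well, it's probably the genotype, and you'll need two or three times as many females.

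On Thursday, clear the retained eggs with two fresh, yeasted plates for 45 to 60 minutes each, and discard both. Then collect every 30 minutes, staggering the cages for a steady supply. Scoring the agar with a needle encourages laying. Before mounting, check the embryos under halocarbon oil 27 and choose evenly opaque ones without pole cells or a clear rim. Even at your current rate, pooling three cages should give about 15 eggs per round.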